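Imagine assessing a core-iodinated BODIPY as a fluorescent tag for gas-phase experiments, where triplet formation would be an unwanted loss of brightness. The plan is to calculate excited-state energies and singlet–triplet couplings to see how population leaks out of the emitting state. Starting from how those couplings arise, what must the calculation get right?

To first order, a low state mixes with an iodine state by V/ΔE, their interaction divided by their separation. It therefore borrows spin–orbit coupling of roughly (V/ΔE) × H, where H is the iodine state's coupling. Direct crossing into iodine states also depends on their energies. In these dyes, B3LYP fits the bright singlets but puts the charge-transfer (n,π*) states over 1 eV too low, distorting ΔE. Hence benchmark the bright, (n,π*) and C–I σ* states against ADC(2), matched by character, and model the leak with M06-2X or Tamm–Dancoff BHLYP, retaining all three families.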